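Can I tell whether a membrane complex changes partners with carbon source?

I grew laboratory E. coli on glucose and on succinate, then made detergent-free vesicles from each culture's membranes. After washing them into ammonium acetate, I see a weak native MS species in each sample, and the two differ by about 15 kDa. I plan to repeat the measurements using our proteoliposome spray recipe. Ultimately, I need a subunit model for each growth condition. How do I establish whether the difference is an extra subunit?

First, put both samples in 5% (v/v) plain glycerol, with 500 mM ammonium acetate and about 300 μg/mL protein. Your models depend on releasing each complex in the source and holding its signal for roughly 2,000 microscans per fragmentation spectrum.

Proteoliposome recipes omit glycerol and rely on strong superchargers to shed around twenty times more lipid than your membranes contain. Your protein-dense vesicles should need less help with release, but they are prone to aggregation. Glycerol provides modest supercharging while stabilizing them. Support for this recipe is still slim, so check against glycerol-free aliquots at the same settings for more resolved complexes without collision-cell activation and for sustained signal.

Next, using matched emitters, isolate each species and identify its proteins by combined electron-capture and collisional fragmentation. Eject subunits separately, and require masses and charges to sum to the precursor, with cofactors included. An extra partner should be an identifiable protein that explains the 15 kDa gap. Be cautious about declaring a complex absent from either culture, because scarce or deeply embedded proteins can go undetected.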